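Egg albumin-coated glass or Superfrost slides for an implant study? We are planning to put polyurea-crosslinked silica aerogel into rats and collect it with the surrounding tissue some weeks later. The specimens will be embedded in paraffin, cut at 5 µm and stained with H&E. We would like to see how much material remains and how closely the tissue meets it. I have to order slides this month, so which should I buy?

Most people would start with Superfrost, since it holds tissue well, and would try silane or poly-L-lysine if they wanted more grip. For this material, buy the egg albumin-coated glass. The aerogel survives processing and can be sectioned with the tissue, but it adheres poorly to all three of those usual surfaces and readily comes off early in staining. You are left with an empty space that is easily mistaken for degradation in the rat. On albumin, it stays through staining and coverslipping.

Here is how to proceed.

1. Order egg albumin-coated slides, for example from Newcomers Supply. If someone else does your histology, write the coating on the request.
2. Fix in formaldehyde and embed in paraffin as normal. The aerogel is hard, so allow several attempts to get a uniform section.
3. Before cutting the whole batch, pick a block with the implant showing at its face. Put several alternating sections on your usual slides and on albumin.
4. Dry and stain both sets together, so that handling cannot account for a difference.
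5. Look for the aerogel before dewaxing, and look again after coverslipping.

If it is already missing at the first look, work on your cutting or transfer. If it remains only on albumin, use albumin. If it remains on both, your usual slides are good enough. If it leaves both, albumin alone is insufficient in your system, and the batch should wait.

Should a finished slide lack its implant, recut that block onto albumin. When you cannot recut, enter the implant area and any disrupted boundary as not assessable. A gap alone must never be scored as degradation.

Put the albumin slides on this month's order, and run the check on your first suitable block.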